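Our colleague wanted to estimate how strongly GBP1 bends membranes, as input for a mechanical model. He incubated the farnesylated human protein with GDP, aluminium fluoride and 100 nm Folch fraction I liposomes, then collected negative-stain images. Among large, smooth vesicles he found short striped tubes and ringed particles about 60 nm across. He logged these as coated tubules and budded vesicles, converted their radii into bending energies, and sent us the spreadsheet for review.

The energies should be set aside, because the measured objects probably contain no bilayer. On Folch, activated GBP1 mainly hides its lipid anchors inside soluble polymers. These look like hub-and-ring discs from above and like tubes with stripes about 8 nm apart from the side. The large, smooth vesicles are probably the membranes, left mostly uncoated despite their negative charge.

He should first repeat the reaction without liposomes. If the same objects appear, their radii cannot be taken as membrane curvature.

The essential change is then to use brain polar lipid extract. If the model requires Folch, he should add 25% cholesterol and keep polar extract as a positive control. Enriching Folch with 10% phosphatidylserine or PI(4,5)P2 is not a remedy.

This lipid dependence has not been consistent across laboratories, so he should check each mixture for an activation-dependent rise in FRET between protein and membrane dyes. Only samples showing both that rise and a fringe of about 28 nm along the vesicle contour should feed the model, with curvature measured at the bilayer itself.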